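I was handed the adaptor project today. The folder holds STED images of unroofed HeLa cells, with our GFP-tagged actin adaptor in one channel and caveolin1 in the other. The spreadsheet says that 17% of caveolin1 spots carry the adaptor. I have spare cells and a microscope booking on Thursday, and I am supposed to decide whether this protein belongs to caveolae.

Most people would first shuffle the coordinates and see whether 17% beats chance. But caveolae often lie against clathrin coats, and shuffling erases that relationship. An adaptor on coat rims could pass, and could beat a uniform membrane marker too. Either a neighbor or a real partner can reach about a fifth of caveolae, so these files cannot decide it.

On Thursday I need adaptor, caveolin1 and clathrin heavy chain in three colors on one coverslip. I will run cavin1 alongside as my caveolar standard and dynamin2 as my clathrin-associated standard.

Each caveola gets two entries: whether adaptor exceeds background within about 75 nm of its center, and its distance from the nearest clathrin edge. I will also check the coats and their rims. Then I will compare positive fractions inside and beyond 100–150 nm, shifting that line because it is unvalidated.

I will believe the localization if distant caveolae keep the adaptor at levels above chance and dynamin2. If overlap occurs only beside clathrin, it stays unproven, and I will request correlative platinum replica electron microscopy.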